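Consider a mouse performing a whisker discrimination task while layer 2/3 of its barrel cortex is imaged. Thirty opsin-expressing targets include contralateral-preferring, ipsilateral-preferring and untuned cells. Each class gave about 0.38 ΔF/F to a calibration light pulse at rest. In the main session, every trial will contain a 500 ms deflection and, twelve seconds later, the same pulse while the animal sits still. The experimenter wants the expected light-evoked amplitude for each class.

A hurried prediction of 0.28 ΔF/F for the untuned and ipsilateral-preferring cells would be too low, because it would charge them for inhibition that has already passed. Such a deduction belongs to experiments in which light and whisker input coincide. In those, poorly driven cells fall about 0.1 below the sum of their separate responses, while well-driven cells reach approximately the whole sum.

Here the pulse follows the deflection by twelve seconds. Inhibition evoked by a brief touch is over long before then, and the calcium transient has largely decayed. The pulse therefore arrives under essentially the calibration conditions, and the ordinary prediction of 0.38 holds for all three classes.

Analyse the session in the standard way. Take baseline fluorescence, F0, just before each pulse, and calculate (F − F0)/F0 over the same response window used for calibration. Average over trials and then over targets. Comparing early and late trials will reveal any drift in focus or opsin efficacy. Whisker preference requires no correction term in this design.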